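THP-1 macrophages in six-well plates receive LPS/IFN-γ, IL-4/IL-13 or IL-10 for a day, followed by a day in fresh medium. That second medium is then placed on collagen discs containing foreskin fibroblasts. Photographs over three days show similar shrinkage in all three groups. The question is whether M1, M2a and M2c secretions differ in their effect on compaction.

Write first-day medium as P + E + S: polarising agents, early cytokines and sustained secretions. Replacement leaves mostly S. Because E includes the M1 burst of TNF-α, IL-1β and IL-18, subset differences can vanish with it.

You want E + S, so build it. Assay each subset's 0–24 hour medium and add recombinant factors to fresh medium at those concentrations, omitting P. Adding P back should reproduce the original medium's compaction at matched serum. If so, compare the cocktails alone. Evidence for this timing is limited, so assay both days.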